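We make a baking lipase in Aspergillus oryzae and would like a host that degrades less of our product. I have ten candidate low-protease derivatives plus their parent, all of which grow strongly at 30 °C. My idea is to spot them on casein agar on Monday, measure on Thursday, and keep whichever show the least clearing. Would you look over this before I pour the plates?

On Thursday, after the 3 days at 30 °C, move the plates to 4 °C for 7 days before you measure anything. A. oryzae can spread over its own clearing, so even a strong producer could look like your ideal host. Measuring earlier may leave too little enzyme to see. In the cold, colonies stand still while their protease slowly digests outward.

Use replicate plates of equal depth and about 1,000 conidia per spot. Keep the nitrogen source constant and omit nitrate. Trace and photograph the edges before chilling, and wrap the plates. On day 10, flood with 0.4 M trichloroacetic acid, then record colony diameter C, clearing diameter H, and (H − C)/2.

Try the schedule on spare plates first, since it has had little validation. The parent should clear past its edge, colonies should stay within their tracings, and uninoculated agar should be opaque after flooding.

Weak producers can still look blank on casein, so assay your finalists' supernatants at production pH and temperature before choosing a host.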